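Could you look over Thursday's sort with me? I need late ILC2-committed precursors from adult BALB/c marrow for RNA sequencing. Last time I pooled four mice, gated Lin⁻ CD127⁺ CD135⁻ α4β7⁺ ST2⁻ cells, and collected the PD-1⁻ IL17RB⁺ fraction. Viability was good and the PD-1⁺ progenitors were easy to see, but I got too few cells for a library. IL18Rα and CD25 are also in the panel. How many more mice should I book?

Starting from α4β7⁺ cells is customary, but it discards most of your target, because α4β7 drops when IL17RB switches on. Before booking mice, reopen your last file and delete that gate. Select live, single Lin⁻ CD127⁺ CD135⁻ cells, then ST2⁻ IL18Rα⁺, then PD-1⁻ IL17RB⁺. Don't be tempted by IL18Rα-low cells, as that receptor fades only once ST2 is present.

Nobody knows precisely how much the old gate loses, so compare your counts with and without it. Plan animal numbers from the count without it, and use that hierarchy on Thursday.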